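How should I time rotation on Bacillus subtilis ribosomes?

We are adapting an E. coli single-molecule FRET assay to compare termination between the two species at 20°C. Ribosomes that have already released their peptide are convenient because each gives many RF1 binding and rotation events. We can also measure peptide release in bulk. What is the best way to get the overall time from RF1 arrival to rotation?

Load ribosomes with peptidyl-tRNA and time their very first RF1 encounter. In E. coli, that encounter includes an activation delay of about 30 s with very short peptides at 20°C, though under a second at 30°C. RF3 does not shorten it, release does not explain it, and repeat encounters lack it. Combining repeat dwells with release can thus underestimate the wait tenfold.

Whether B. subtilis shares this delay needs checking. Omit recycling factor, saturate RF3, film for six minutes with long-lived dyes, and compare first and subsequent waits in each species.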